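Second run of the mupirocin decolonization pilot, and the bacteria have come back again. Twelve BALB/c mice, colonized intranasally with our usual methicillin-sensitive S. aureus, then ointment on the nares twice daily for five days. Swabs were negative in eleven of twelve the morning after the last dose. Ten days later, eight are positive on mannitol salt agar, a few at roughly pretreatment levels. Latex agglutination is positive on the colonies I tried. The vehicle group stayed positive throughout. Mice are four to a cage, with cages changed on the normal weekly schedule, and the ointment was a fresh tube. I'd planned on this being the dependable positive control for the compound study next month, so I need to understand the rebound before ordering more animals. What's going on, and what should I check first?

Most likely the mupirocin suppressed carriage without eradicating it, and the noses were reseeded. Ointment on the nares misses the deeper nasal cavity, throat and gut, and your mice share contaminated bedding, fur and feces. The negative swabs probably also overstated clearance, because the morning after dosing they can carry enough drug to inhibit growth on the plate.

First, sort the results by cage. Rebound concentrated in certain cages, especially that of the mouse that never cleared, suggests transmission, while scattered positives favor individual relapse. If you still have the animals, culture feces and throat swabs, plus homogenized nasal tissue at necropsy.

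At the same time, run mupirocin MICs on several rebound isolates alongside your stock. Resistance is less likely, but it is cheap to exclude and would change the plan. Susceptible isolates are at or below 1 µg/mL, and a rise to 8 or more means you should use fresh mice and a verified susceptible stock, or another comparator if it recurs. Compare spa types too, since latex doesn't distinguish your strain from S. aureus the mice arrived with.

For the next run, move mice to clean cages with fresh food and bottles on treatment days 1, 3 and 5, house them singly or in pairs if approved, and handle vehicle animals last with fresh gloves. Sample at 3, 7 and 10 days after the last dose. Pellet and wash the samples before plating to reduce carryover, and spike a portion with about 100 CFU to confirm that bacteria can grow. Rebound in singly housed mice despite clean cages would point to a reservoir within the animal.

Provided the isolates are susceptible, I'd keep mupirocin as your positive control and order the mice. Make the primary endpoint log CFU reduction in nasal tissue versus vehicle two to three days after treatment, confirming that window in a few animals first. Treat regrowth as a secondary endpoint, where your compound might do better.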